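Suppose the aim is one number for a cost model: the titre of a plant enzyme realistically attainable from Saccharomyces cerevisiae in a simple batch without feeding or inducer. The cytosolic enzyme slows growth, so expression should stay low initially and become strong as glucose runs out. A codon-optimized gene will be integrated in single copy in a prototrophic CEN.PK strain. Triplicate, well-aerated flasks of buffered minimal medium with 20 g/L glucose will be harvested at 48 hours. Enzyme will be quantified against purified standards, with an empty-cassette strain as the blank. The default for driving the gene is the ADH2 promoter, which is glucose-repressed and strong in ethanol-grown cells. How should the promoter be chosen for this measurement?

The number you want is what yeast can realistically deliver, so the promoter has to be good enough that it isn't needlessly setting the limit.

The timing of ADH2 suits you. CEN.PK should exhaust 20 g/L glucose in roughly the first day, leaving ethanol to support growth and expression during the second. Aeration and buffering protect that respiratory phase, and prototrophy means there is no supplement to run out. Integration removes the risk of plasmid loss, while the standards and blank should give a trustworthy measure of whatever is made.

If ADH2 is close to the best choice, you will see three flasks agreeing on a titre well above the blank. But if another promoter would give several times more, you will also see three flasks agreeing on a titre well above the blank. Nothing in the design reveals the shortfall, which would pass straight into the cost per gram.

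Could the shortfall plausibly be that large? Strength in cells growing steadily on ethanol doesn't establish how much protein accumulates during one limited ethanol phase in minimal medium. Translation slows at the diauxic shift, and the cells must make all their own amino acids. A promoter that comes on earlier, while glucose is dwindling, might gain productive hours, whereas one that stays active into stationary phase might better offset degradation. The ranking depends on this enzyme's stability and burden, and with a single gene copy I would expect promoter output to matter considerably. ADH2 may well win, but alone it gives you only a lower bound on what is attainable.

A few extra integrations would resolve much of this. HXT7 offers induction at low glucose, and SSA1 and HSP26 offer stress-responsive expression around and after the shift. All three need neither feeding nor inducer, although any early leakiness could cost some growth. Comparing enzyme per litre automatically includes that cost.

I would therefore choose the promoter by a small comparison of ADH2, HXT7, SSA1 and HSP26, using the same locus, coding sequence and terminator under your planned 48-hour conditions. Rerun the winner in fresh triplicate flasks so that a lucky result doesn't inflate the estimate, and put that single-copy batch titre in the cost model.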